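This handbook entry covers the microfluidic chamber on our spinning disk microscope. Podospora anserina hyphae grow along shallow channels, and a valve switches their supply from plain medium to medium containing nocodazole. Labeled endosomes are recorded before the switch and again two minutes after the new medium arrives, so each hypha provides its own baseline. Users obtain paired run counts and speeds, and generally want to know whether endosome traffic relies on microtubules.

1. Plan for about 350 µM. Fast delivery does not ensure fast depolymerization. Podospora bundles can persist at 175 µM, well above the 50 µM used for yeast, and any survivors may keep endosomes moving.

2. Make the stock 33 mM in DMSO. Using 10.5 µL per mL of final medium then reaches the target with only about 1.1% solvent. Put equal DMSO in the baseline supply and the controls.

3. Fill the reservoir with a fresh dilution and inspect it, because nocodazole can crystallize in water, lowering the dose and blocking channels.

4. Calibrate before collecting traffic data. Perfuse a fluorescent tubulin strain with roughly twofold increments from 30 to 350 µM, using a new chamber each time. Select the lowest that abolishes bundles within two minutes. The guide values are thinly supported and laboratories disagree, so this check is required.

5. Keep a tubulin channel in the final recordings, since continued runs are uninterpretable without it.

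6. Finish by restoring drug-free medium, because resumed traffic makes toxicity a less likely explanation for arrest.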